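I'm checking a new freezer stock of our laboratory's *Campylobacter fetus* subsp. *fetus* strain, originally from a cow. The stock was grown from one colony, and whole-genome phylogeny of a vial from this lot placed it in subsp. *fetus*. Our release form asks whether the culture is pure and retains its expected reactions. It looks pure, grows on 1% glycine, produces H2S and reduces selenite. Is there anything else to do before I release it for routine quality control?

Go ahead and release it. Growth on 1% glycine misleads when it is used to name an untyped isolate, because subsp. *venerealis*, including biovar intermedius, can tolerate 1.1%. In that situation, you would test several concentrations and call *fetus* only for growth above 1.1%.

Your lot's subspecies is already established by its genome, so the plate only has to show that an expected trait persists. Record the purity check and the three reactions, cite the genome result as the basis of identity, and complete the form as usual.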